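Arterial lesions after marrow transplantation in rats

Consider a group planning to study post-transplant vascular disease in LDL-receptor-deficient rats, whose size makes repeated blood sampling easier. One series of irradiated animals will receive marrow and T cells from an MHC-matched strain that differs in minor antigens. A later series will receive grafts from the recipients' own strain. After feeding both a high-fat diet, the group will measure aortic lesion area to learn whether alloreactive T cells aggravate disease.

Reading smaller lesions in the first series as protection by T cells could get the biology backwards. In LDL-receptor-deficient B6 mice, adding BALB/b T cells to BALB/b marrow increases early plaque, while syngeneic T cells make no detectable difference. Nevertheless, BALB/b grafts can produce smaller lesions than B6 grafts performed separately. Not every laboratory sees the same pattern, and in rats it is something to anticipate and test.

Begin with a pilot in which all animals are transplanted together. Each donor strain supplies two groups, one given marrow alone and the other marrow plus T cells. Use irradiation and cell doses suited to rats, and measure root and whole-aorta lesions, chimerism and lipoprotein fractions. Lipids matter because extra plaque accompanied by higher cholesterol does not demonstrate direct arterial injury.

Compare the marrow-only groups to detect a baseline gap. Then calculate how much plaque T cells add within each donor. The group should adopt the rats as a model of alloreactive harm only if that addition is greater with the mismatched strain.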